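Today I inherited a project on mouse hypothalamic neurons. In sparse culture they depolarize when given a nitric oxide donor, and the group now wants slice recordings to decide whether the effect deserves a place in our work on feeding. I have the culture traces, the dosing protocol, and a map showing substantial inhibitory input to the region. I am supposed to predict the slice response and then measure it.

The map tempts me to predict cancellation or reversal, but culturing removed ambient nitric oxide (NO) as well as synapses. If the slice already makes a saturating amount, the donor will do little even in fully sensitive cells. My essential experiment is to suppress that supply and retry the same dose.

1. I will check for nearby cells containing NO synthase. They need not contact my neurons, because NO diffuses. If steady release is likely, I predict a reduced response, possibly near zero.

2. I will give culture and slices identical doses, reading the potential between spikes beforehand and at 30 seconds and 3 minutes. Extra synaptic events alone will not establish a baseline shift.

3. I will incubate separate slices with synthase inhibitors, leaving downstream targets functional, and pair them with time-matched vehicle slices. The snail recipe is 1 mM L-NAME plus 100 µM 7-nitroindazole for one to two hours. For mouse tissue, I will adjust the duration until any recovery plateaus.

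4. I will add the donor, which bypasses the enzyme, calculate response = potential after − potential before, and compare inhibitor directly with vehicle. A return toward the culture value would support saturation by endogenous NO.

5. I will check that inhibition makes the baseline more negative and that an NO scavenger does likewise. If the response stays absent, I will examine incomplete inhibition, drug access, opposing synaptic input, and changes caused by culturing.

Cadmium or low-calcium saline would be a misleading shortcut. Both block synapses, but they can also reduce NO synthesis and silence calcium-activated potassium channels through which NO may act.

This plan rests on thin evidence from one snail cell type, with saturation inferred rather than measured. My slices might release NO weakly or intermittently, or lose it to perfusion, so the inhibitor comparison has to decide.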